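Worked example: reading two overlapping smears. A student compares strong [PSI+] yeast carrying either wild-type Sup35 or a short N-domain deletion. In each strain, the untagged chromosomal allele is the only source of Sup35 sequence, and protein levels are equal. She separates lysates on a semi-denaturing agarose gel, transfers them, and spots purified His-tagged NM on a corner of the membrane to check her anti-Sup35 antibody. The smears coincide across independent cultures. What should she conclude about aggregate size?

She should conclude that the deletion causes no detectable change in the size of SDS-resistant polymers under these conditions.

The reasoning starts with what the cells were making. A tagged NM fragment expressed alongside Sup35 can enter its aggregates and conceal a mutant's size shift, even from one matching copy under the native promoter. In that circumstance, one compares fragment-free strains first and uses only a tag shown to preserve their result, preferably on full-length protein. Here, the tagged NM was applied to the membrane after transfer. It had no opportunity to influence the aggregates, so the ordinary reading stands and no new strains are needed.

To document the result, she plots background-corrected intensity against distance from the well, using an unsaturated exposure. She finds the distance that divides each polymer smear's signal in half and compares these values between strains within each gel. She then reports the mean difference and its variation among cultures, which shows readers how small a shift her measurement could have resolved.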